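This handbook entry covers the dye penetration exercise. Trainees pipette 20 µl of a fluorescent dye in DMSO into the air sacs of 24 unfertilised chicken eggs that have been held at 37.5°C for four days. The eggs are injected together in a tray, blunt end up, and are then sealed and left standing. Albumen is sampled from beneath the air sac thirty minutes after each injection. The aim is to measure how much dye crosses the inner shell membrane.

Standing upright after DMSO injection reportedly kills some early embryos, probably because they float directly beneath the solvent. Eggs containing them are therefore sealed and laid down individually, at once. These eggs are unfertilised and have no embryo to harm, so use the ordinary tray routine.

1. Inject the whole tray, noting the times so that exposures can be matched.
2. Seal the holes and leave the eggs upright, which keeps the dye over the sampling site.
3. Sample in injection order, so that every egg gets thirty minutes.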